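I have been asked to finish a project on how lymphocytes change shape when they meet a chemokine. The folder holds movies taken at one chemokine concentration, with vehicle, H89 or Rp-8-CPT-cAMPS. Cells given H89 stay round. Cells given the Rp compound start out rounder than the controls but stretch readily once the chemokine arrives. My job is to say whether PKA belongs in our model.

Ordinarily I would trust the more selective drug and blame H89's other targets, but that assumes both drugs kept PKA inhibited. H89 competes with ATP, while the Rp compound competes with cAMP. Its effect on resting cells suggests that it gets in, so perhaps stimulation supplies enough cAMP to displace it. Gi coupling is no reassurance, since CXCL12 quickly raises cAMP in CEM T cells, partly through calcium.

My first job, then, is to hold the antagonist constant and cut the chemokine three- to fourfold, making sure vehicle cells still respond clearly. I will score the change in roundness at five minutes against each treatment's own unstimulated baseline. I also need cAMP and PKA biosensor movies at ten-second intervals, and a test of Ht31, which disrupts PKA anchoring, against its inactive control.

PKA goes into the model if it activates before the cells stretch, the antagonist works at the lower dose, and Ht31 agrees. I will report both doses. Competition remains an inference unless I see PKA escape inhibition at the higher one.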